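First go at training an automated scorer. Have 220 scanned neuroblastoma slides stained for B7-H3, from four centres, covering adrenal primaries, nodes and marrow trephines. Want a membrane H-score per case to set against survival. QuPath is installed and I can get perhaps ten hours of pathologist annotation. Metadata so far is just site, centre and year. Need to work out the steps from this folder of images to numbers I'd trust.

I'd use QuPath to detect cells, classify tumour and threshold membrane DAB, then validate against blinded manual scores. First, get fixation, decalcifier and exposure time, staining protocol, scanner and treatment status for each slide, plus patient ID, age, stage, MYCN and outcome. Trephines are usually decalcified, which can alter staining, and marrow involvement means metastatic disease, so an artefact could look prognostic. Use pretreatment primaries for the main analysis and analyse other sites separately. Prolonged strong acid may add false membrane staining as well as weaken real signal. That is uncertain for B7-H3, so check negative and positive controls given the same treatment before trusting any such trephines.

Reserve about 40 cases across centres and sites, splitting by patient. Exclude folds, necrosis and crush, set stain vectors per centre, and detect cells with InstanSeg or StarDist. Check the outlines, because scant cytoplasm and neuropil make neuroblastoma membranes difficult.

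Spend one pathologist hour agreeing rules, four annotating small regions across many slides, one reviewing errors and four scoring the reserved cases. Train the classifier without DAB features so it recognises negative tumour, and include lymphocytes and marrow cells.

Lock the intensity thresholds, then calculate the percentage of 1+ cells plus twice the 2+ and three times the 3+, requiring at least 100 tumour cells. Aim for an intraclass correlation above about 0.8, and check Bland-Altman plots by centre. If membrane segmentation fails, use mean DAB intensity within tumour regions instead.

Only then look at survival, keeping the score continuous in a Cox model stratified by centre and adjusted for age, stage and MYCN.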